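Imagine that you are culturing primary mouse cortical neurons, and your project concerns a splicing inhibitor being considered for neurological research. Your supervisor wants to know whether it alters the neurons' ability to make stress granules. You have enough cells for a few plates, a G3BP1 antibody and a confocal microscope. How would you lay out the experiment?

You would normally compare drug with vehicle, but resting cells cannot show you a blocked response. In human U2OS cells, isoginkgetin nearly abolishes arsenite-induced granules, while madrasin makes lookalike puncta. Neither effect is established in primary neurons, so check for both.

Run drug and vehicle with and without arsenite, at a dose that alone gives granules in most neurons. Consistently fewer or smaller granules mean suppression. If the drug itself produces puncta, stain for eIF3b, eIF4B and RPS6, and test cycloheximide and ISRIB separately against arsenite controls. Name the puncta only after weighing all of that.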